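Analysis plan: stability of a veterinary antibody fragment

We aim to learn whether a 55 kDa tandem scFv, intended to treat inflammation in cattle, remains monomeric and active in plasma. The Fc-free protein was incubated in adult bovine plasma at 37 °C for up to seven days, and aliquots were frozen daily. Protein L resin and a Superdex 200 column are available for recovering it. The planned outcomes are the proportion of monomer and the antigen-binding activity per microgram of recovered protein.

Pass every Protein L eluate through Protein G, keep the unbound material, and verify the identity of each sizing peak before calculating either outcome. Protein L is reputed to ignore cattle immunoglobulins, yet plasma IgG can carry over and be mistaken for product oligomer. Albumin–product complexes can resemble dimer, and bovine kappa chains of roughly 50 kDa add inactive mass to the monomer peak.

Process all time points as follows, including plasma without product and a freshly spiked control.

1. Precipitate with ammonium sulfate at 50% saturation and dissolve the pellet in PBS. Most product should precipitate while most albumin stays soluble.
2. Capture on Protein L, wash and elute with acid. Neutralize promptly and transfer into PBS at pH 7.2.
3. Collect the Protein G flow-through. The fragment's lack of an Fc lets it pass while IgG is retained. Do not assume that albumin or kappa chains are cleared.
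4. Quantify IgG by ELISA on both sides of this step, reporting removal as 1 − (IgG mass recovered / IgG mass loaded). Record product recovery, and drop the step if the product itself binds.
5. Fractionate on Superdex 200, collecting across the aggregate, dimer and monomer regions.
6. Load about 500 ng per fraction on nonreducing 8% gels and silver stain to distinguish 50 from 55 kDa. In reduced aliquots, disulfide-linked kappa dimers should appear near 25 kDa and intact fragment near 55 kDa. Measure albumin and product by ELISA, because their nonreduced bands can overlap.
7. Calculate the monomer proportion from product-specific measurements. For activity testing, pool the purest monomer fractions and exclude the dimer shoulder.

Where kappa chains remain, include an antigen-negative control to assess interference. Do not depend on low-salt chromatography to separate them, since its value is unproven.

These contaminants have not been characterized across many constructs. Use the unspiked plasma to establish background and the freshly spiked sample to distinguish processing effects from changes during incubation.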